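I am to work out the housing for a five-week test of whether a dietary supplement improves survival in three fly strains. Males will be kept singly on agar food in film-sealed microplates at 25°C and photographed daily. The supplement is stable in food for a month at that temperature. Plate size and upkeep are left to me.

Supplement decay is the obvious concern, but a month's stability covers any sensible schedule.

More awkward is that I'm picking one regime for three genotypes. Whichever fits it worst will perform below its capacity. I remember that bacterial mutants can appear unprotected by indole against an antibiotic just because the dose was chosen for their parent strain. My equivalent of that dose is time between plates. If a week is too long for one strain, accidental deaths could bury its benefit, and I'd call it unresponsive.

Those deaths seem to come from condensation rather than drying food. Larger wells won't help and might harm the older flies, whereas frequent replacement improves survival in susceptible strains. I'll use 96-well plates with about 170 µL per well, let the food cool and its surface dry before sealing, and transfer every group each Monday, Wednesday and Friday, logging droplets as I go.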